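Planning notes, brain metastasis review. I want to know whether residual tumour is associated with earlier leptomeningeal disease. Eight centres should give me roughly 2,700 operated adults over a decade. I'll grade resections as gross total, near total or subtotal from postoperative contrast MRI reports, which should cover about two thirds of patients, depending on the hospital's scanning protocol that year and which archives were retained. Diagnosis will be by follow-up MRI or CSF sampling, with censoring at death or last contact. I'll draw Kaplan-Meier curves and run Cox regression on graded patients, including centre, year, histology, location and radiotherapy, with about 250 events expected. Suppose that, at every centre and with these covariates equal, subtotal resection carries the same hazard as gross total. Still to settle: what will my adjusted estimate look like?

The first thing I want to check is the third of patients I lose for lack of a graded MRI. They may well have a different risk of leptomeningeal disease, but that alone would only shift my absolute incidence. To create a hazard ratio where none exists, inclusion would have to depend jointly on resection extent and outcome, beyond my covariates, as it might if scans were ordered for worrying patients or retrieved because of later relapse. Here availability follows hospital protocol and archive retention, and I adjust for centre and year. I should lose precision with little bias.

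Next I wonder about death, since patients with subtotal resections may die sooner. Censoring at death makes my Cox model estimate the cause-specific hazard, which is the quantity I have supposed equal. Differing survival would need a strong unmeasured link with leptomeningeal risk to distort that much, and nothing here suggests one. My Kaplan-Meier curves will overstate absolute risk, though, and being unadjusted they may separate through histology or location. I'll use cumulative incidence for absolute figures.

That leaves precision. About 250 events among 1,800 graded patients should support these covariates. If roughly 40 events fall in the subtotal group and 170 in the gross total group, the standard error of the log hazard ratio is about 0.18.

I therefore expect an adjusted hazard ratio near 1 for subtotal versus gross total resection, with a 95% interval of roughly 0.7 to 1.4. That would correctly reflect the null, while being too wide to exclude a modest effect.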